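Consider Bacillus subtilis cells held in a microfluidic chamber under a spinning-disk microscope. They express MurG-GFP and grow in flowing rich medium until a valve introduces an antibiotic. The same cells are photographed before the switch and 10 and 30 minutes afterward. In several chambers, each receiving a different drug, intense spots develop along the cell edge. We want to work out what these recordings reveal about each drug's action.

Divide a cell's background-corrected fluorescence into large foci L, remaining membrane signal S, which includes the small foci, and cytosolic signal C. The total is T = L + S + C.

Initially, MurG occupies many small fluid domains, so S dominates. Depolarization apparently leaves its binding intact but clusters MreB, which is thought to gather some domains. Valinomycin therefore transfers part of S into L, and small foci survive, diminishing with time.

Vancomycin probably draws lipid II away from the remaining membrane, so L rises and small foci vanish. Nisin binds lipid II and also disrupts the membrane, so C rises too.

Because L increases in every case, it cannot identify the mechanism. Instead, score small foci and C in each phase-dense cell against its pretreatment image, using untreated chambers to control for bleaching.

This accounting is qualitative, so verify it on the chip with all three drugs, supplying 300 mM KCl for valinomycin. Establish mechanism using DiSC3(5) with GFP-MinD, and the movement of unclustered, membrane-bound GFP-MreB over 30 seconds.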